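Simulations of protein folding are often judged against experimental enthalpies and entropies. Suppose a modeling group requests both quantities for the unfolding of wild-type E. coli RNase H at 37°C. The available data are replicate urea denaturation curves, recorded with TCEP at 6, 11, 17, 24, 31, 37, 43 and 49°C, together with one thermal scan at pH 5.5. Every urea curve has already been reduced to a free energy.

Both requested quantities are nearly proportional to the fitted ΔCp, and both depend on the position of the stability maximum. A fit through all eight temperatures endangers them. For this enzyme, apparent ΔG stays roughly level below 15°C, which broadens the fitted curve and depresses ΔCp. The leveling depends on a single cysteine despite the TCEP, so a temperature range suitable for the cysteine-free form cannot be borrowed.

1. Review sample handling. Cold incubations should have lasted at least overnight. Where aggregation calls for shorter warm incubations, midpoints should be independent of time to about 0.1 M.

2. Take the six temperatures from 17°C upward, which satisfy the minimum of five, and fit ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)]. Here Ts denotes the temperature of greatest stability and ΔHs the corresponding enthalpy. Use kelvin throughout.

3. Predict ΔG at 6 and 11°C. Reject that range if the observations are consistently displaced beyond the combined uncertainty of replicates and prediction. Expect an excess of around 0.5 to 1 kcal/mol. Confirm the boundary by removing cold temperatures successively, which should raise ΔCp to a steady value. Points that obey the curve should stay.

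4. Leave out the thermal scan unless cooling restores about 80% or more of the CD signal. Only then may its midpoint serve as ΔG = 0, and this protein is not expected to pass at pH 5.5.

5. Evaluate ΔH = ΔHs + ΔCp(T − Ts) and ΔS = ΔCp ln(T/Ts) at 310.15 K.

6. Bootstrap within each temperature, recalculating both quantities every time. Narrow intervals do not exclude a wrong model, so give the modelers the residuals, the omitted range and the results for neighboring cutoffs.

The cold values should not become simulation targets, since they do not establish additional true stability. They are thought to reflect non-two-state behavior of undetermined origin. This pattern is well documented for only one protein, and others need their own extrapolation test.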